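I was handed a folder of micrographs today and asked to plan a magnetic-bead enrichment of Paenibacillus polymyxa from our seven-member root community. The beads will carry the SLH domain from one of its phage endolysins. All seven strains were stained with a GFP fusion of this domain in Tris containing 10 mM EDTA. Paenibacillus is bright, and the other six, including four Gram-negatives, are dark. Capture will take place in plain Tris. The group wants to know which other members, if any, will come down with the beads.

My prediction depends on what the domain binds in plain Tris, and none of these images shows that. EDTA opens up the wall by releasing lipopolysaccharide and disrupting S-layers. If a ligand lies in either layer, a strain could be dark on these slides and still stick to the beads. I cannot excuse the Gram-negatives for lacking the usual peptidoglycan-anchored polysaccharide, because an SLH domain can label intact E. coli. All six dark strains are unresolved.

I will split washed exponential-phase cells of every strain into two portions. Both get about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, and only one gets 10 mM EDTA. After two washes, I will compare fluorescence with phase contrast and score intact cells only, since debris can bind probe.

I need GFP alone and a binding-site mutant to check any surprises. Changing the conserved motif arginine to alanine is the sensible choice, but I must first confirm that it abolishes Paenibacillus labeling.

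Any strain specifically labeled without EDTA goes on my list of likely bead contaminants, even if its treated portion is dark. Signal in both portions would fit an anchored ligand, though not necessarily the same one in each. Stronger signal with EDTA would suggest masked or occupied sites, so I also need to see how well the untreated host stains. Only two dark portions justify writing "no detectable binding" for a strain.

Where EDTA removes signal, I will pretreat fresh cells, wash, restore divalent cations and then stain. Recovery would favor a cation requirement, while continued darkness would favor ligand loss.

The evidence for such false negatives is too thin to tell me how many to expect. I will make the bead prediction once I have the untreated images.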